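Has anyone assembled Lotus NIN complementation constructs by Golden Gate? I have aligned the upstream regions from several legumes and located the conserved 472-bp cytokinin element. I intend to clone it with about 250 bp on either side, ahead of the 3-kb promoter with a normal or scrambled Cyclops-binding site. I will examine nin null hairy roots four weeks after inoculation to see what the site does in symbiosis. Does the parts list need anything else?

It needs a much bigger enhancer module. Move your primers out to around 2.4 kb upstream and 2.2 kb downstream of the conserved block, giving about 5 kb. An alignment locates the core, but cannot tell you how much surrounding DNA it needs to work well. The flanks might contribute binding sites or spacing, although that remains unsettled.

Your roughly 1-kb module will probably pass as a positive control, which is why it misleads. It restores threads fairly well and nodules less reliably. Scramble the Cyclops site in that setting and both disappear, suggesting that the site is indispensable for building a nodule. The 5-kb module gives fuller rescue and keeps making nodules when the site is mutated, even though root hair threads are lost.

Report threads, all nodules and infected nodules as separate proportions of transgenic root systems, using fluorescent bacteria and sections to judge infection. Include wild type to check your baseline, because 5 kb is a working size with no proof that it is optimal. Claims of absolute necessity require testing the chromosomal site.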